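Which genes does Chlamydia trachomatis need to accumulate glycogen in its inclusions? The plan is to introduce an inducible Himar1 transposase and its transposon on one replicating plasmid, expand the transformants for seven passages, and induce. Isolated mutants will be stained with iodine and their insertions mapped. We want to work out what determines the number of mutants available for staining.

Independent mutants number roughly N × f, where N counts plasmid carriers at induction and f is the fraction gaining insertions. Starting with N₀ carriers that multiply g-fold per passage gives N₀ × g⁷ × f.

Choosing hyperactive C9 targets f, which counts once, whereas g compounds seven times. In at least one strain, uninduced C9 transformants vanish after roughly four to six selective passages, making the product zero. E137K transformants expand and yield insertions, keeping both factors positive.

For the glycogen screen, therefore, use E137K controlled by the tet promoter and riboswitch A.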